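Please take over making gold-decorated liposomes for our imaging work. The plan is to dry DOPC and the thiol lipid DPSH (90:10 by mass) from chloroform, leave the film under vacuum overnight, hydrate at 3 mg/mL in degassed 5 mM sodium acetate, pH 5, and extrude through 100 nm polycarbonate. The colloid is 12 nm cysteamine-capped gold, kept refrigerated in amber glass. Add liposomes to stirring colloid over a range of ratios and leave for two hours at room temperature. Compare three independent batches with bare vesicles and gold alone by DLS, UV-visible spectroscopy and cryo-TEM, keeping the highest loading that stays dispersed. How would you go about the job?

We can start with what keeps this gold dispersed. Cysteamine binds through sulfur and presents an amine to the water, so the particles repel each other only while that amine stays protonated. High pH, concentrated salt or multivalent anions such as phosphate and citrate could aggregate them. Our buffer is dilute, monovalent acetate at pH 5, which should preserve the charge, and cold, dark storage limits deterioration of the coating.

Will the gold attach at that pH? The DPSH thiol will be protonated, but neutral thiols still bind gold. Its phosphate also gives the vesicles a negative charge that draws the positive particles close. Oxidation to disulfide could slow attachment, although degassing and mild acidity both work against it. Lipid ester hydrolysis should be negligible over two hours at room temperature.

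We might also wonder whether the saturated DPSH chains demand hot extrusion. At roughly a tenth of the lipid in fluid DOPC, they are unlikely to stiffen the membrane enough to matter, and overnight vacuum should deal with residual chloroform.

The most plausible trouble is bridging, where one particle joins two vesicles, especially near charge neutrality. Adding liposomes to stirring colloid helps because the first vesicles meet excess gold and are coated quickly. Some ratios may still clump, but finding those is the purpose of the series. A plasmon red shift alone would be ambiguous, since neighbouring particles on one vesicle can couple just as aggregated ones do. However, DLS will flag large clusters, cryo-TEM will show whether gold sits on intact membranes, and the two controls give us baselines for both.

I would go ahead as planned and keep the highest loading that stays dispersed across the three batches. I'm fairly confident in the chemistry, and the main remaining risk, a narrow usable range of ratios, is one we are already testing.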